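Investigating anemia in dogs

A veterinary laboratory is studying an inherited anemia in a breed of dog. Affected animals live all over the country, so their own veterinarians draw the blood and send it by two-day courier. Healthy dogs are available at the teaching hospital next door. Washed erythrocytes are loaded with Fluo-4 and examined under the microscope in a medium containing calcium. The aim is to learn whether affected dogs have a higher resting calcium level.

A quick comparison could attribute to the disease a rise in calcium that was caused by the journey. Blood mailed in heparin at ambient temperature consumes its glucose, acidifies and loses ATP. The cells become leaky and probably expel calcium less effectively, so they outshine fresh controls. Unchilled EDTA does not prevent this.

The most important measure is to ship in citrate-phosphate-dextrose-adenine (CPDA) at 4°C. Arriving with fuel and intact membranes appears to matter more than having normal plasma calcium or active pumps along the way. In human blood, chelation has little effect on the fresh signal, and either refrigeration or CPDA maintains it for around three days. That evidence is slender, other laboratories report mixed outcomes, and canine cells may differ. The procedure therefore starts with a check.

1. Measure CPDA blood from affected and healthy dogs fresh and after 24, 48 and 72 hours at 4°C, shaking it periodically. Divide each reading by that animal's fresh value. Allow only delays whose drift is small relative to the difference sought.
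2. Have practices fill CPDA tubes to the stated volume. Plain citrate supplies neither glucose nor adenine and should not be substituted.
3. Refrigerate at once and dispatch at about 4°C, with padding between tubes and cold packs to prevent freezing.
4. Enclose identically treated blood from a healthy dog in every parcel.
5. Wash and load in medium containing glucose and calcium. Returning calcium can briefly overload the cells, so record a time course and adopt a fixed reading time on its plateau.
6. Calculate percent hemolysis as 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin. Lysis may remove the most abnormal cells.

Results are expressed as relative fluorescence. Smears and cell indices need a separate chilled EDTA tube, as CPDA lowers hematocrit. If the calcium signal proves unstable over two days, the dogs should be sampled at the teaching hospital.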